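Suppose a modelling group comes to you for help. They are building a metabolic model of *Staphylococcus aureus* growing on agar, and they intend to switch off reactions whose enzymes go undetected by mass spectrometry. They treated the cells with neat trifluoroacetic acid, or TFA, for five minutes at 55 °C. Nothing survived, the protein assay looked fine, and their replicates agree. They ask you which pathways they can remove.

Every deletion in that model would rest on an absence, so first ask what the preparation allowed them to see. In this organism, that acid treatment can cost about two peptides in every three. Killing shows only that cells cannot grow. A protein assay measures bulk material, and replicates can agree because they all miss the same things. You have to judge lysis by identifications in the species itself.

So have them split a fresh culture six ways, at about 2 OD units each. Three portions follow their existing protocol. The other three are bead-beaten.

First, suspend each of those in 500 microlitres of 2% SDS and heat at 95 °C for ten minutes. Next comes the step that matters most. Beat with 0.1 millimetre silica beads at 6.5 metres per second, for three rounds of 45 seconds with 90-second pauses. Spin at 10,000 g for five minutes and keep the liquid. Confirm inactivation separately.

Then capture 20 micrograms of protein on 150 micrograms of magnetic SP3 beads in 70% ethanol. Wash three times in 80% ethanol and once in acetonitrile. Reduce, alkylate and digest overnight at 37 °C, with one part trypsin to fifty parts protein.

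Now inject equal peptide amounts from all six under the same settings. Turn off match-between-runs, or the good runs will fill the gaps in the poor ones. Count fully cleaved peptides, examine precision, and divide the number of proteins with at least two peptides by the number of protein-coding genes. A third to a half is common, but let the paired result decide, because we know little about how the deficit varies between strains.

If the acid falls short, rebuild the list from bead-beaten cells. Only then discuss pathways, remembering that even a good run misses some enzymes that are present.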